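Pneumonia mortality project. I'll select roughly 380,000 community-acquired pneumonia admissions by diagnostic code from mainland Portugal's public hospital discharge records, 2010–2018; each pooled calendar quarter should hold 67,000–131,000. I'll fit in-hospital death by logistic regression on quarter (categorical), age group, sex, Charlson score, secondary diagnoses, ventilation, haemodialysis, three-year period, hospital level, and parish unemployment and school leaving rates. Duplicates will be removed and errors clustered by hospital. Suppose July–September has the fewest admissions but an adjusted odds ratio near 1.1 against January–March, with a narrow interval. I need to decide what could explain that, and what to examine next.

Let's put the result on an absolute scale. If winter mortality is, for illustration, 20%, an odds ratio of 1.1 means about 21.6% in summer. With roughly half as many admissions, summer still has far fewer deaths.

Could logistic regression manufacture that? We have a binary outcome, abundant events and quarter entered without an imposed shape, which suits the method well. Probit or modified Poisson regression would change the scale, giving a risk ratio near 1.08, but should keep the direction. A reversal would require strong interactions or badly modelled covariates, so model choice is an unlikely explanation.

What about who gets admitted? Discharge codes were designed for administration and capture acute severity and frailty poorly. Winter adds many infection-triggered admissions, while summer may hold proportionally more aspiration and very frail patients. We need little imbalance: roughly five percentage points more patients with 50% rather than 20% mortality would explain the gap. That is plausible despite Charlson adjustment. Heat and holiday staffing could also produce an effect this small.

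We can therefore report modestly higher adjusted mortality per summer admission, with residual case mix as the leading explanation and heat and staffing as competitors. Next we should examine aspiration, dehydration, care-home residence and viral codes, then link admissions to local daily temperature and influenza activity. Excess deaths tracking hot spells would favour heat, while an August excess independent of temperature would point towards staffing. Population death rates and 30-day mortality would help check admission and discharge effects.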